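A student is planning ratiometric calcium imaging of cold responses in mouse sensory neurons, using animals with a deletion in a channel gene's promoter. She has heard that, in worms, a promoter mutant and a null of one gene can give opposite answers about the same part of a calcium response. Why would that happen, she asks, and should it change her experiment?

The case she means is tax-2 in the AFD neurons of C. elegans. A late rise during CO2 becomes larger in the promoter mutant and drops out of recordings from the null. The likeliest explanation is that damaging the promoter leaves some gene function in that neuron.

We cannot be certain, though, because the comparison is uneven. The sensor's own promoter depends on tax-2, so the null is dim, whereas bench experience puts the promoter mutant at normal brightness. A weak signal could hide the rise. Strain background, or loss of the gene in other neurons, could also remove it.

None of this establishes that her mice will behave the same way, but it gives her good reason to check before treating the deletion as a knockout. She should image a true null beside it, with the same sensor and matched wild type, and calculate the fractional ratio change for each phase separately. If her null cells are faint, she should confirm that equally faint wild-type cells, at the same exposure, reveal a phase before declaring it missing. So yes, she should add the null and base her claim on it.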